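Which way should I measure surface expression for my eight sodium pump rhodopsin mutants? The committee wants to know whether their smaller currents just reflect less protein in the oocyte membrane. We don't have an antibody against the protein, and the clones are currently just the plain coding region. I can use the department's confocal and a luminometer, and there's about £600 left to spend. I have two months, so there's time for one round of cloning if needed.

I'd add an extracellular HA tag and measure chemiluminescence from single intact oocytes. It counts only surface protein, uses your luminometer, and should fit £600 if you clone by PCR and borrow a secondary antibody.

Put the tag on the N terminus, which faces outward, with a short linker. Make all nine constructs together, but test tagged wild type first to confirm normal current and a clear signal over untagged controls.

Three days after injecting equal cRNA amounts, block in ND96 with 1% BSA for 30 minutes. Incubate for an hour in anti-HA at about 1 µg/ml, wash, then give an hour in HRP secondary, all at 4 °C. Wash thoroughly and read individually in chemiluminescent substrate. Discard damaged oocytes, because exposed internal protein gives huge signals.

Use 10 to 15 oocytes per construct from each of three frogs, recording currents from the same batches. Include a wild-type cRNA dilution series and plot current against surface signal. Mutants on that line are explained by expression, while those below it pump less per surface molecule.

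If the HA tag disrupts function, a C-terminal YFP fusion imaged at the oocyte's rim is the fallback, so clone it in parallel if money allows. It is weaker evidence, because confocal can't separate the membrane from protein just beneath it. Many rhodopsins tolerate a direct C-terminal tag, but it can occasionally suppress pumping even when the rim is bright. With only one round of cloning, I'd put the Kir2.1 trafficking signal between rhodopsin and YFP, which may prevent this, and check the wild-type fusion's current against your untagged clone.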